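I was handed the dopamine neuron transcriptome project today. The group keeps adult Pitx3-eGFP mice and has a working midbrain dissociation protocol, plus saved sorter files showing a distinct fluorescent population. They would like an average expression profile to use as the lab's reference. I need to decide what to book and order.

The natural move is to pool every live green cell and confirm Th enrichment. But that test would pass a badly mixed sample. Pitx3 also labels Dat-low neurons, only about half of which express Th, and dissociation and sorting can turn this roughly one-in-ten minority into most of my yield. I would be diluting dopamine transcripts and adding glutamate and GABA markers.

I therefore need another way to establish identity. With only this line available, I will book index sorting and single-cell sequencing. For each animal, I will sum the clusters that co-express Th, Slc18a2 and Slc6a3 (Dat). Th-positive, Dat-low cells get their own profile, and non-dopaminergic clusters stay out.

I also need histology, especially as the size of the skew is poorly established. I will order reagents to count GFP, TH and Slc6a3 throughout age-matched midbrain, midline included. Each group's sorted fraction s and tissue fraction t give its relative recovery, [s/(1−s)]/[t/(1−t)]. If the lab wants an average across dopamine subtypes, my weights will come from the sections.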